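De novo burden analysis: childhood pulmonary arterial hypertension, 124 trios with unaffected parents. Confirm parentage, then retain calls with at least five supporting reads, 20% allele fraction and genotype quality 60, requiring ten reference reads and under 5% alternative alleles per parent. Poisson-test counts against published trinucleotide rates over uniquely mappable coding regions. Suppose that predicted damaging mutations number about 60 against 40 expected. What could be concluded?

The result would support a contribution of damaging de novo mutations to childhood pulmonary arterial hypertension. The enrichment is 1.5-fold, with a 95% interval of roughly 1.1–1.9 and a one-sided Poisson P of about 0.002. The excess of about 20 mutations suggests that roughly a third of those observed contribute to disease, involving around 16% of children if each carries one, although both estimates are imprecise.

Because the comparison is with a model, false calls or an underestimated background rate could in principle create an excess. To explain this one, however, they would have to raise counts by half. Confirmed parentage, the read and quality thresholds, and the parental requirements remove most sequencing errors and missed inherited variants, while unique mappability limits alignment artefacts. Those filters also discard some real mutations, which pushes the count down. Trinucleotide rates summed over the exome should be accurate to roughly 10%, and raising the expectation to 44 still leaves P near 0.01. General inflation is therefore an unlikely explanation. The synonymous count from the same calls, customarily tabulated alongside, should sit near expectation.

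The conclusion applies to the mutations as a group. About 40 of the 60 would have arisen anyway, so the burden alone does not identify which variants or genes are responsible. Genes hit in more than one child, and loss-of-function variants in constrained genes, are the first candidates to pursue.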